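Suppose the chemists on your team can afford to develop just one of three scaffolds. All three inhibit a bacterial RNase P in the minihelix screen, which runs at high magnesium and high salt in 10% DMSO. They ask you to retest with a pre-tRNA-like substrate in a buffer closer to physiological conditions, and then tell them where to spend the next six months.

Rush this, and you may choose a scaffold on noise. Carry over that DMSO and cleavage will probably be feeble in every well, although your normalized plots will still start at one hundred percent. An enzyme comfortable in thirty percent under screening conditions can be limited to about two once you change substrate and lower the ions.

That figure isn't universal, so first titrate DMSO alone in the new reaction, comparing initial rates with a solvent-free control. If the amount you need slows cleavage, make fresh stocks in PEG 200, check solubility and PEG tolerance, and only then rank your scaffolds.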